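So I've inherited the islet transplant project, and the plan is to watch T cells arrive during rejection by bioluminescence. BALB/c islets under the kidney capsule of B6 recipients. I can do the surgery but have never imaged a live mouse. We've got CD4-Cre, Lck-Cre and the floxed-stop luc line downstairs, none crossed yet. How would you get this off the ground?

Cross CD4-Cre to the reporter and use double-positive offspring as recipients. It labels both CD4 and CD8 T cells, generally more reliably than Lck-Cre. First confirm the reporter is B6, since a common version is FVB.

While they breed, get imaging approval and training. Clip the flank, inject 150 mg/kg luciferin intraperitoneally, and image graft side up under isoflurane on autoexposure. Find the plateau with one time course, usually 10 to 20 minutes, and keep that timing.

Pilot four allografts and four syngeneic controls, imaging at baseline and every two to three days for three weeks alongside blood glucose. Export graft flux and confirm with CD3 staining.

Use the right kidney, because the spleen's signal can swamp a left-sided graft.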